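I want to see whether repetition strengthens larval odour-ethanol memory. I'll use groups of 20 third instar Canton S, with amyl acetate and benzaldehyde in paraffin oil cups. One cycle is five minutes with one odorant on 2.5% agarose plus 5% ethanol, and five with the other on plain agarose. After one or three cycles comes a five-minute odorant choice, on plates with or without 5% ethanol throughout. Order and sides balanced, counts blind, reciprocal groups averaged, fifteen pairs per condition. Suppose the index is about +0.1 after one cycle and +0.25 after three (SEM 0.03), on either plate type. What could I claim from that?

Ethanol has its own smell, so it could mask one odorant or shift the balance between amyl acetate and benzaldehyde. Your reciprocal design handles that well. Both groups meet the same odours and the same amount of ethanol, and are tested on the same substrate, so a general bias cancels from the learning index. Masking could still shrink a learned response, but similar scores with and without ethanol at test suggest any such effect is small.

Three cycles also mean thirty minutes of training instead of ten, with more handling, ethanol exposure and time off food. None of these can create a pairing-specific preference by itself. They could alter its expression, but would have to more than double it to explain your result, which is much less likely than an effect of two extra pairings. A single cycle preceded by twenty minutes of matched handling and substrate exposure would test this if you wanted to isolate the mechanism.

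You could claim that larvae form an appetitive odour-ethanol association, and that three training cycles give stronger immediate memory than one. The one-cycle score is about three standard errors above zero, and the increase of 0.15 has a standard error of about 0.04, so both are reasonably supported. Memory is expressed whether or not ethanol is present at test, with no detectable difference between plate types, although a difference of up to roughly 0.08 could be missed. Keep the claim to immediate memory at 5% ethanol, since you haven't measured how long it lasts.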